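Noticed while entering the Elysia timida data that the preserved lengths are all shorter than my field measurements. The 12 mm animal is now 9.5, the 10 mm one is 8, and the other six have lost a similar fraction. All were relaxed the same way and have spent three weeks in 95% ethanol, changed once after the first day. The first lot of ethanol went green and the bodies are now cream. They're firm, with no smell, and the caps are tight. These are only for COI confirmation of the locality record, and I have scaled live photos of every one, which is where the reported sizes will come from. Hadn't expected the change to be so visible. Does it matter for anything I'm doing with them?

No, it doesn't matter for either purpose. Losing about 20% of their length is ordinary for soft slugs in 95% ethanol, which draws water out of the tissue, and your reported sizes come from the live photos anyway. The green was chlorophyll extracted from their stolen chloroplasts, and firm, cream, odourless bodies are what you want.

Go ahead with COI using a small piece of foot or parapodial edge, and keep the rest in ethanol as vouchers, preferably cold. Just label the preserved lengths as such in your spreadsheet so nobody later takes them for live measurements.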